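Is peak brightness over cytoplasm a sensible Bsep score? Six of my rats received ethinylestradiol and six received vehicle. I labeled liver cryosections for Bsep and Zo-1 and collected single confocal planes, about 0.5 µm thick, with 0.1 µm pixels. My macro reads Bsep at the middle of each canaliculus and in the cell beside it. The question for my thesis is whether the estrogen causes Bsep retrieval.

**Best answer:** That score will tend to understate the effect. Your plane can catch either microvilli or open lumen at the midpoint, making low brightness ambiguous. This explanation is untested, but reading Bsep at the junctions discriminates better.

Have the macro draw perpendicular profiles, 8 µm by 0.3 µm, across straight, unbranched stretches. Filter on Zo-1 only, requiring peaks 0.8–2.5 µm apart, heights within 15%, a valley under 20% of the lower peak, and flat tails. Expect most to fail. Retain the best 20–30 per image, weighting symmetry and valley depth equally.

The crucial change is where you read Bsep. Skip the midpoint and total three zones over both sides. M is 0.5 µm centered on each Zo-1 peak, N is the following 0.5 µm outward, and F is a 1 µm window farther into the cell. Retrieval reduces **M/(N + F)**.

Compare groups with rats as replicates, since single profiles overlap heavily. Check that your vehicle rats agree and that a known retrieval stimulus lowers the score.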